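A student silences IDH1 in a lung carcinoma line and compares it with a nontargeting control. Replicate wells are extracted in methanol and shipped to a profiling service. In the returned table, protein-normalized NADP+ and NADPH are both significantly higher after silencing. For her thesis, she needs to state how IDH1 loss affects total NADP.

Remeasuring fresh cells with an assay that preserves both cofactors is the essential step.

**Question 1. Why can she not take the direction from her table?**

NADP+ and NADPH can break down and convert into each other during routine extraction and storage. Silencing may alter the extract's chemistry, making losses or ion suppression unequal enough to turn a fall into an apparent rise. Significance, normalization and two agreeing peaks cannot exclude this, and calibrating the leftovers cannot restore lost material. How often the sign flips is unknown, so she must test her own case.

**Question 2. How should she obtain a trustworthy measurement?**

She first checks nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions in her table. Conflicting changes are a warning, while agreement is not proof.

She then seeds about five wells per group, plus protein wells and spares. Immediately after removing the medium, she adds cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid to stop enzymes. After about three minutes on ice, she adds roughly 9 µL of 15% ammonium bicarbonate per 100 µL, because lingering acid destroys NADPH. She centrifuges cold and runs targeted LC-MS that day, using separate fresh calibration curves and, ideally, labeled standards added at extraction.

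For spare wells from both groups, she spikes each form separately into the solvent. She looks for conversion and calculates recovery as (spiked − unspiked) / amount added. Group differences in recovery must be much smaller than her effect.

**Question 3. What belongs in the thesis?**

She plots (moles NADP+ + moles NADPH) / protein for every replicate, with both forms, the fold change and its confidence interval. If the assays conflict, she uses the validated result and discloses the conflict. She can corroborate it by testing whether IDH1 overexpression does the opposite. If the pentose phosphate pathway is implicated, overnight [1,2-13C]glucose labeling helps: lactate M+1/M+2, corrected for natural abundance, approximates oxidative flux relative to glycolysis, though it does not measure the pool.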